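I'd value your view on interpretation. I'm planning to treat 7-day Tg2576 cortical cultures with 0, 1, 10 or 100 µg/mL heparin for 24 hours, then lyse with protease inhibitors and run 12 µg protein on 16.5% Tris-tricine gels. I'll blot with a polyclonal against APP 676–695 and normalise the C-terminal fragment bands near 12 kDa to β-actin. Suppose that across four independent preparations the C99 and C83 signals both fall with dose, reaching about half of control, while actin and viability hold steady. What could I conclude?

The blot responds to the amount of APP C-terminal epitope migrating near 12 kDa, relative to actin. It therefore reports the standing pool of fragments, which depends on both formation and removal.

Could something else supply that signal? A polyclonal might recognise unrelated proteins or fragments of the related APLP proteins. To explain the result, however, these would need to contribute at least half the signal in both bands and also disappear with heparin. Tg2576 neurons overexpress Swedish APP, which yields abundant C99, and Tris-tricine gels suit these fragments, so that is unlikely. A constant background would actually understate the fall. C89 and phosphorylated forms can blur individual assignments, but simple redistribution among neighbouring bands would make some rise as others fell. If APP fragments were unchanged, the expected pattern would be steady bands. Actin is also a reasonable reference here, given equal protein loading and stable viability.

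The more substantial risk is reading a smaller pool as secretase inhibition. Selective BACE1 inhibition would tend to lower C99 while sparing or raising C83, and γ-secretase inhibition would raise both. A parallel fall could reflect less full-length APP, reduced α- and β-cleavage through altered trafficking or enzyme levels, or faster fragment clearance. Any of these could plausibly produce a twofold change, so they limit the mechanistic claim while leaving the observation intact.

The supported conclusion is that 24 hours of heparin dose-dependently lowers steady-state C99 and C83 in these cultures, to about half of control, without evident toxicity. It gives no sign of a shift towards α-processing and does not by itself establish lower Aβ. Measuring full-length APP, alongside sAPPα, Swedish sAPPβ and Aβ in the medium, would locate the effect: lower secreted ectodomains with steady APP would favour reduced cleavage, whereas unchanged ectodomains would favour faster clearance.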